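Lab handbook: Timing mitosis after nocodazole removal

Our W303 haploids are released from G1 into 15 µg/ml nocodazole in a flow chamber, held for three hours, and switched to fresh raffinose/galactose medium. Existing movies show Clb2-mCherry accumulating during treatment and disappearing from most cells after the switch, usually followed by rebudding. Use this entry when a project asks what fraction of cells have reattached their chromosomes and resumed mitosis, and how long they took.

Clb2 destruction shows that APC/C is active, which can happen before the last kinetochore attaches. Under these conditions, expect over half of the cells that fully degrade Clb2 to start with Mad2 still localized. Counting these slipping cells as recovered inflates recovery more than twofold, and rebudding does not rule slippage out.

1. Film Mad2-GFP alongside Clb2-mCherry from G1 onward, because you need both states in the same cell. Take about eleven Mad2 planes, 0.3 µm apart, to catch small foci.
2. Average background-subtracted Clb2 across mother and bud, smooth the trace, and mark where sustained decline begins. This dates APC/C activation.
3. List arrested cells and partial degraders (less than half lost within 90 minutes) separately, since neither represents a full exit.
4. Deconvolve the Mad2 stacks, maximum-project them, and apply a Laplacian-of-Gaussian filter to emphasize spots. Each cell's maximum is its localization index.
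5. Put the threshold at 1.1 times the highest G1 index, since G1 supplies a baseline without checkpoint signalling. Confirm that nearby thresholds give the same conclusion.
6. Classify each cell at degradation onset. Above threshold means slippage, and below means satisfaction. This is the decisive step, because a focus that vanishes later was still present when APC/C switched on. Slippers tend to leave earlier, but timing cannot classify them.
7. Follow a marked chromosome through division, because Mad2 is only a proxy for attachment. Convert its error frequency p to 1 − (1 − p)^16, assuming all chromosomes behave alike and independently. A value near your slippage fraction is supportive, without proving that every slipper missegregates.

Measure the fraction afresh for each protocol. Label the existing movies "onset of Clb2 degradation (APC/C activation)", noting that attachment is unknown and slippage may predominate.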